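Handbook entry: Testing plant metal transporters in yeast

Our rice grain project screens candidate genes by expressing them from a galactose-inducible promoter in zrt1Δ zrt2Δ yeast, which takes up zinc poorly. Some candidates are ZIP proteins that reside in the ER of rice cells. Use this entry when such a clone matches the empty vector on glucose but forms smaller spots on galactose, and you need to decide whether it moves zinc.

1. Record transport as unresolved. An ER ZIP can slow even this strain, apparently by releasing excess zinc into the cytosol.
2. Spot clone and vector on galactose with and without 20 µM TPEN, a chelator that enters cells. Reduce the dose if the vector struggles. Adding zinc tells you less, because sicker cells could reflect two unrelated stresses.
3. Require better growth of the clone itself, since inhibiting the vector also narrows the gap.
4. Report rescue as "consistent with zinc transport into the cytosol." Precedent is thin and TPEN binds other metals, so check with zinc add-back.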